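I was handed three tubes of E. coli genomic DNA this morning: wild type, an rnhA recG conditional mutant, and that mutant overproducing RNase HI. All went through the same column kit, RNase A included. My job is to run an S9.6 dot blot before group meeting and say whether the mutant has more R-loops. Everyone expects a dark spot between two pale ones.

Would that pattern convince me? Double-stranded RNA left by the kit could produce it too, since it binds S9.6 and can track both mutation and rescue. I need to identify the signal in the tube.

I'll give two 300 ng portions per strain 2 units of RNase III each, adding RNase H to just one. After three hours at 37°C, I'll repurify and spot them equally. Only the intensity lost with RNase H counts, worked out separately for each strain. If much survives both enzymes, I'll digest harder before interpreting anything.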